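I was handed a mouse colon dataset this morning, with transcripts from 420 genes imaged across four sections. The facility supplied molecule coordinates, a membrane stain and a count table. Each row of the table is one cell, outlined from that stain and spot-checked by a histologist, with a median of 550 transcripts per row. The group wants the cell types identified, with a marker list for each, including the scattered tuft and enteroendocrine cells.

My first question is what a row represents. If these were cell-sized squares laid blindly over the tissue, many would hold sparse fragments, and independent component analysis could return single genes in place of signatures. I would then try squares near 40 µm and choose the width by counting genes per component. But these rows are properly outlined cells with hundreds of transcripts each. A cell's markers are already counted together, and there is no grid width to choose. The ordinary single-cell workflow fits.

1. I will inspect transcript totals, cell areas and negative-control counts by section, then remove nearly empty objects and obvious merged cells.

2. I will normalize with sctransform and keep all 420 genes, since the panel was already selected to be informative.

3. I will run principal component analysis, starting with about 30 components and adjusting that number from the variance plot. I will also check whether cells separate by section for technical reasons.

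4. I will build a nearest-neighbor graph and run Leiden clustering at a few resolutions, keeping divisions that have distinct, coherent markers.

5. I will compare each cluster with the remaining cells to get its marker list, and name it from several genes. If the panel includes them, I expect Dclk1, Trpm5 and Pou2f3 in tuft cells, and Chga and Chgb in enteroendocrine cells. If these rare types do not separate at first, I will recluster the epithelium alone.

6. I will plot the labels on the sections. Epithelial types should line the crypts and surface, and smooth muscle should form its usual layers. Where a cluster mixes markers of adjacent lineages, I will inspect the outlines for spillover.

The group will get a label for each retained cell, the marker tables and a map of each section.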